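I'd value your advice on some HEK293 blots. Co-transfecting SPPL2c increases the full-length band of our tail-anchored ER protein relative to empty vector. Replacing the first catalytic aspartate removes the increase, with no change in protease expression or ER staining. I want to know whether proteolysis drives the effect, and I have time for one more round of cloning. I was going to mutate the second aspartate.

Add a PAL-motif mutant, confirming normal expression, ER localization and no cleavage of a known substrate. It keeps both aspartates, which can also bind and protect an uncleaved partner, so it can separate functions that either aspartate mutation may destroy together. Then repeat your blots alongside co-immunoprecipitations corrected for target recovery. If the increase survives, proteolysis is unnecessary. If all inactive mutants bind without raising the target, favor proteolysis. If they neither bind nor raise it, the question stays open. Protection is documented for just one partner, so assume no outcome.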